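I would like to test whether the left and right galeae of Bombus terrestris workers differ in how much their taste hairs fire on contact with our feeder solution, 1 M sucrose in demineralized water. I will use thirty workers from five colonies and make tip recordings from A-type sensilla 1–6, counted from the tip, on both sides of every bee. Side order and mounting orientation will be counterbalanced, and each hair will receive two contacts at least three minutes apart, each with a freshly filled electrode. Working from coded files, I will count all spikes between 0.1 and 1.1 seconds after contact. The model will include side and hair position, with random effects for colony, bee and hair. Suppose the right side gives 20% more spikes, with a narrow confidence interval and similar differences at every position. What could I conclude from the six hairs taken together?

Because each bee supplies both sides, differences in size, hunger and colony largely cancel. Counterbalancing deals with a preparation that fades over time or an electrode that approaches more easily from one direction. Three minutes between contacts should limit adaptation, and any that remains applies to both galeae. Your model also recognises that repeated contacts are not independent animals, though I would make sure the side effect can vary among bees before relying on the exact width of the interval.

The solution is both your stimulus and your electrical connection. Sucrose in demineralized water conducts poorly, which can make recordings noisier, and evaporation at the tip can concentrate it. Could either favour the right side? The same solution goes into a freshly filled electrode for every contact, and the files are coded, so with clearly resolved spikes there is no evident route to a consistent 20% bias. Starting at 0.1 seconds also avoids the worst of the contact artefact. Adding salt would improve conduction, but it would change the stimulus from the one your feeders offer.

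Each hair contains several neurons, so your total need not come entirely from one sugar-sensitive cell. That would complicate a claim about a particular receptor, but you asked how much the hairs fire on meeting this solution, and all spikes are the appropriate measure. Combining positions would mislead if one unusual hair drove the average or if different positions favoured opposite sides. Similar differences at all six exclude those possibilities, although they are not six independent replications.

You could therefore conclude with good confidence that, in workers like these, the six distal A-type sensilla fire about 20% more on the right galea than on the left during that one-second window of contact with 1 M sucrose. Whether the bees have a lower detection threshold on the right, or favour that side when feeding, remains a separate question. Run the recordings as designed and report the combined side effect as your main result.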